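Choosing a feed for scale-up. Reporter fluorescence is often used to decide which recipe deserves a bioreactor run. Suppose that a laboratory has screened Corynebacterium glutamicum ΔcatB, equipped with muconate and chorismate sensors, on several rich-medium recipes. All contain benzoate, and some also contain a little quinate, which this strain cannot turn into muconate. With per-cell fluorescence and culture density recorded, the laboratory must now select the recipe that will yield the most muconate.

The recipes cannot yet be ranked by brightness. A sensor's output depends on uptake, regulation and physiology as well as precursor supply. In this strain, as little as 0.1 mM quinate strengthens the benzoate-driven signal while producing none itself. Recipes containing it may thus lead the ranking, but whether they yield more muconate is unknown.

First, determine how much each candidate owes to this interaction. Prepare replicate cultures with no precursor, benzoate (A), quinate (B) and both, at unsaturated doses. Calculate E = (F_AB − F_B)/(F_A − F_none), where F is mean muconate-sensor fluorescence. Independent action gives 1, and reproducibly larger values show amplification.

Second, quantify muconate in those cultures by HPLC or LC-MS, and let these concentrations decide the scale-up. Extra light without extra product does not justify buying quinate.

If later screens need a readout unaffected by quinate, delete qsuB. This closes the branch to protocatechuate and removes the amplification. Confirm with the same four feeds and recalibrate both sensors, because the deletion also raises the chorismate response to quinate.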